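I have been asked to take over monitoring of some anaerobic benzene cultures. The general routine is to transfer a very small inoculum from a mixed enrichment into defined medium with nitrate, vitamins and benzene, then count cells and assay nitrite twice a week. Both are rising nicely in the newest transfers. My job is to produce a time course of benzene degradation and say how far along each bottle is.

I cannot draw that curve from what I have. It would be easy to divide nitrite by 15, or by 10 with biomass, but that assumes benzene supplied the electrons. After heavy dilution, other community members can multiply first and make several tenths of a millimolar nitrite with the benzene untouched. They appear to use the vitamins, though the evidence is mainly timing. Benzene loss tends to come when nitrite slows, so a steady early rise suggests it has not begun.

1. For now I will report nitrate-reducing activity, with probably little or no benzene consumed. I will not rule out additives just because the recipe looks dilute.
2. I will measure benzene by gas chromatography in plenty of replicates. This matters most. Uninoculated bottles will reveal physical losses, benzene-free bottles will show background nitrite, and vitamin-free bottles will test the suspected donors.
3. I will measure nitrate and nitrite in those same bottles, then plot nitrite against nitrate consumed and benzene against nitrite. I want to find where the first slope falls below one and confirm that benzene drops there. Another culture's threshold will not do.
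4. I will sort bottles by degradation stage, because some may finish before their siblings start.
5. I will follow likely degraders, such as Peptococcaceae, by multiplying copy-number-corrected 16S fractions by total counts. A dense bottle may have degraded nothing.
6. I will check the electron balance. Assuming denitrification, electrons accepted equal 2 × nitrite formed + 5 × (nitrate consumed − nitrite formed). The excess over benzene-free controls should be comparable to 30 per benzene lost, less an allowance for biomass.

Could I simply subtract background nitrite and convert the rest? That could understate consumption severalfold, because much less nitrite may accumulate during degradation than theory predicts. The time course has to come from measured benzene.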